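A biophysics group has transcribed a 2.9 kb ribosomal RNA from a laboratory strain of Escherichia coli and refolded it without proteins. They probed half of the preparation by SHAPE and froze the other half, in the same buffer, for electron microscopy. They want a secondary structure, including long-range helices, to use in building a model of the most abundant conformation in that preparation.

The choice of calculation follows from how the signal arises. SHAPE reagents preferentially modify flexible nucleotides. If conformation i makes up a fraction fᵢ of the sample and gives reactivity rᵢ at some position, the measured value is approximately r = Σ fᵢrᵢ. Abundant conformations therefore dominate the profile.

Folding software converts this into a pairing energy, commonly 2.6 × ln(r + 1) − 0.8 kcal/mol. Setting that to zero gives r ≈ 0.36. Pairing is rewarded below this value and penalized above it, which steers the prediction toward the majority structure.

That becomes a problem when the aim is to find functional pairings that form transiently or require absent proteins. Such a search needs additional candidates from a fold without SHAPE.

Here, however, the target is the most abundant conformation of the very preparation that was probed, so the restraints describe the right state. The group should run ordinary SHAPE-directed folding on the full sequence without a distance limit, favor high-probability helices consistent with the reactivities, and check their fit against the microscopy map.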